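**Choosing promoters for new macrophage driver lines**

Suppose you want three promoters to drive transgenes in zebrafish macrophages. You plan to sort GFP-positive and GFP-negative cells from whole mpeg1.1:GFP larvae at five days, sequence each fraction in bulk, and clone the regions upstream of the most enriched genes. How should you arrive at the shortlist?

The ranking measures enrichment in a whole-larva GFP gate, which also holds neutrophil, metaphocyte, dendritic-like, NK-like and skin/collagen marker-bearing cells. A top gene could belong to any of them, costing you months on a driver for the wrong cell.

**Before ranking:** Set a purity requirement, for example 95%. Perform HCR in situ hybridization on sorted cells, detecting *mfap4* in one channel and *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2* together in another. Validate the probes in intact larvae and include a slide without probes. Divide the *mfap4*-only count by the total.

**If purity is too low:** Start by crossing in a red *mfap4* reporter and taking live singlets with both colors. This is an untried remedy in your fish and an unproven one generally, so score the new sort and inspect the GFP-only cells for lost macrophages.

**What to clone:** Shortlist from bulk data only when the sort qualifies, with gates fixed and the same markers monitored in the libraries. Otherwise, pick genes from marker-identified macrophages in single-cell data, and confirm them by HCR before cloning.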